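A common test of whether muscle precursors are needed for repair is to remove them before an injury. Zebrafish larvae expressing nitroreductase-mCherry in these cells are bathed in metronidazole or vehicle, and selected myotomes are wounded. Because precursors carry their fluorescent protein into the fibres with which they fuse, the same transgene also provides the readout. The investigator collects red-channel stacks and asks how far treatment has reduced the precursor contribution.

The usual approach credits every red fibre to fusion, but after ablation a fibre can turn red without fusing with anything. Dying precursors apparently release mCherry that enters injured fibres. Including these fibres overstates precursor contribution, and even a few matter when genuine ones are scarce. Vehicle and unwounded controls each lack one of the two necessary conditions, so subtracting them cannot correct the count.

Instead, follow individual fibres. Image wounded and unwounded myotomes of both groups in three dimensions at fixed settings: after treatment but before wounding, a few hours after wounding, and daily for about three days. Set aside fibres that were already red. Exclude as probable uptake those that redden within hours, only at wounds in ablated larvae, and then fade. Count only those gaining lasting label from about one to two days, with the window set by vehicle controls, and report the exclusions.

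Uptake has not been shown directly, and it does not readily explain persistent label or label in uninjured fibres. Resolve doubtful cases by watching for fusion at ten-minute intervals.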